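In healthy adult human blood anticoagulated with acid-citrate-dextrose (ACD), diluted 1:1 in RPMI medium and stimulated for six hours, the oligonucleotides CpG-C and ORN-8L induce mainly IL-1/NF-κB inflammatory genes, with no evident interferon signature. They are agonists of the Toll-like receptors TLR9 and TLR8, respectively. Both induce an interferon response in isolated peripheral blood mononuclear cells (PBMCs), so predicting from PBMCs can misidentify the dominant response. Results differ between labs, however, so check this in your own hands, even under these conditions.

Plasma may alter the oligonucleotides' shape or interactions, but citrate, a low effective dose or early sampling could also explain the missing interferon.

If you simply need a TLR-driven interferon response in this assay, use the small molecules R837 (TLR7) or R848 (TLR7/8). Both induce interferon signatures, although neither tests TLR9 and R848 also causes inflammation. In healthy blood, the usual expectation of interferon genes is right for these compounds and for recombinant IFN-α. An established PBMC protocol also remains appropriate when your question concerns only PBMCs.

If you need an oligonucleotide in blood, run a pilot first. Do the same for other CpG classes, other RNA agonists, other anticoagulants or time points, patient blood and plasma-rich cultures, where the outcome could go either way.

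Test three doses in blood and matched PBMCs from two or three donors, at least one of them healthy. Include medium-only and R848 controls. At your planned time point, use quantitative PCR to measure the interferon-stimulated genes IFIT1 and MX1 and the inflammatory gene IL1B. Score the two programs separately against each donor's medium-only well, taking a twofold rise as a simple threshold. Exclude endotoxin contamination before attributing any IL1B rise to the oligonucleotide.

Then decide from the interferon genes.

1. If R848 fails to induce them in healthy blood, fix the assay before interpreting anything else. Recombinant IFN-α will show whether the cells can respond to interferon at all.

2. If the oligonucleotide induces them in blood, proceed with a dose that worked.

3. If it induces them in neither blood nor PBMCs, check the reagent, dose and delivery.

4. If it induces them only in PBMCs while R848 works in blood, do not plan on interferon from it under your blood conditions. Try PBMCs first for the main experiment. If you need whole blood, repeat the pilot with another anticoagulant or a later time point before committing samples.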